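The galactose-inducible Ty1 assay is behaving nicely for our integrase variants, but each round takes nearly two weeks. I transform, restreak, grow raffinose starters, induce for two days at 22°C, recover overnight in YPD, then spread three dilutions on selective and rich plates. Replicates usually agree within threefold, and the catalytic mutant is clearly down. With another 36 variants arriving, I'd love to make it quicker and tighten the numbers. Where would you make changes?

I'd drop the restreak and overnight recovery, and move to deep-well blocks with more independent transformants. That should bring a round down to about nine days.

1. Pick four to six transformants per variant straight into selective 2% raffinose. Adding 0.1% glucose helps them start, and patching them at the same time gives you a backup.
2. Induce 1 mL cultures at a matched OD600 of about 0.2 in selective 2% galactose. Keep the two days at 22°C, with good shaking and a breathable seal. Saturation may lower His+ frequencies, though this is less certain with galactose induction. If growth slows before harvest, test a smaller inoculum or shorter induction.
3. Plate directly onto glucose SC-His, which shuts off the promoter. The His+ fraction can fall with each doubling in YPD, even at 30°C, so overnight recovery can both lower and scatter your numbers.
4. Use your existing data to choose one dilution for totals and two for His+, aiming for 100 to 300 colonies. Refrigerate the block so you can replate any misses.
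5. Include wild type and the catalytic mutant in every block, and analyze log frequencies relative to that block's wild type. Three staggered batches of twelve variants keep the plating manageable.

First compare the old and new protocols on wild type, the catalytic mutant and an intermediate variant. Absolute frequencies may rise, so adjust your dilutions. The ratios should hold unless the variants were losing His+ cells unequally during recovery. If direct plating costs you colonies, add a fixed two-hour recovery. If you expect many dead variants, triage with spotted dilutions and spread only the interesting ones.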